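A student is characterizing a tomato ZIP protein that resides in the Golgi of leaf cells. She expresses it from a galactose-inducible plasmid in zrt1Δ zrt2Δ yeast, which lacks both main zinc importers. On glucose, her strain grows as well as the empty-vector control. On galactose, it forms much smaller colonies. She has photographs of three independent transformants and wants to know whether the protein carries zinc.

**1. What do the small colonies establish?**

They leave transport unresolved. A Golgi ZIP moves zinc from the lumen into the cytosol, changing two pools at once. It is tempting to blame a depleted Golgi or the cost of making a foreign protein, since a zinc-poor cell ought to welcome cytosolic zinc. Yet excess cytosolic zinc can apparently slow even this host.

**2. Which plates should she pour next, and how should she read them?**

She should spot dilutions of both strains on galactose with and without 20 µM TPEN, lowering the dose if the control struggles. This chelator enters cells, whereas EDTA mainly restricts external zinc.

The tomato ZIP strain must itself grow better with TPEN. A smaller gap is insufficient, because inhibiting the control also narrows it. True rescue points to zinc excess, since withholding zinc should not ease an expression burden.

A plate with 3 mM ZnCl₂ comes second, and lower doses may show nothing. Worsening supports the TPEN result, but alone it could mean two unrelated stresses, and it does not place the protein at the cell surface. Improvement with zinc would suggest Golgi depletion. If neither treatment matters, the question stays open.

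**3. How should she check and report a rescue?**

She should compare induced cultures with the vector control in two assays. ZRT1 promoter-luciferase should fall as cytosolic zinc rises. Alkaline phosphatase activity, measured as p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein, should fall as secretory zinc drops. That drop does not show that depletion limits growth.

Rescue alone is "consistent with zinc transport into the cytosol," and zinc sensitivity and both decreases strengthen the claim. The reasoning rests on indirect evidence from one transporter, and TPEN binds other metals, so zinc add-back and a transport-dead mutant are worthwhile controls.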